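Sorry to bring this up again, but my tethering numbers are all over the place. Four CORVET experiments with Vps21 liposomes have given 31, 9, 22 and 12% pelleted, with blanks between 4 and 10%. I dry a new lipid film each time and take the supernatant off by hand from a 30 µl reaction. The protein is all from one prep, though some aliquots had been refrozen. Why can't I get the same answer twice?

My first suspect is the supernatant removal. In 30 µl, leaving 3 µl behind puts 10% of the free liposomes in your pellet, which is as large as your whole blank. I'd tackle the causes in this order:

1. Pipetting can both leave liquid behind and disturb the pellet. Scale up to 60 to 100 µl, point the hinges outwards, and sample the top half immediately after spinning. Compare it with an unspun total, both in detergent.
2. Refreezing can inactivate or aggregate CORVET, so check whether the 9 and 12% runs used those tubes. Use once-thawed aliquots, clear them for 10 minutes at 20,000 g in the cold, and measure the concentration.
3. Films vary in recovery, liposome size and Rab loading. Dry a set from one master mix, give them at least an hour under vacuum, extrude identically and match lipid concentrations by fluorescence. Keep the GTP loading identical too.

To separate these in one afternoon, use one liposome batch to compare once-thawed and refrozen CORVET in quadruplicate, with blanks. Scattered replicates implicate handling, while a consistent gap implicates freezing. If everything agrees, compare two liposome batches side by side and check Vps21 binding by flotation.

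Should the signal remain close to the blank, check your lipid recipe, since yeast CORVET tethers poorly at the customary 1 to 2 mol% PI3P. Try 10 mol%, at the expense of PC, in a full dilinoleoyl vacuole-mimic mix, as plain PC/PE or palmitoyl-oleoyl versions can fail even then. You can also titrate CORVET upwards, or score clusters by fluorescence microscopy, which avoids the pellet altogether.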